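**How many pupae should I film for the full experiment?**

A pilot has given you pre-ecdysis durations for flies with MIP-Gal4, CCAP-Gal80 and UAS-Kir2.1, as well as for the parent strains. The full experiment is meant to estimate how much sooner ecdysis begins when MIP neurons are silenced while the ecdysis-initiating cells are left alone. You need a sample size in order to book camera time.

Rerun the pilot with Pburs-Gal80 or Burs-Gal80 before calculating anything. The initiating neurons in abdominal neuromeres 1–4 make both CCAP and bursicon, but the bursicon lines block MIP-Gal4 there more completely than CCAP-Gal80 does. Leftover Kir2.1 would be expected to lengthen pre-ecdysis and shrink your effect. Nobody can give you a measured correction, and extra animals cannot remove a bias.

Confirm protection yourself, as the supporting staining is larval and qualitative. Drive UAS-mCD8-GFP with MIP-Gal4 in each Gal80 background and examine all segments at pupal ecdysis. Look for CCAP-stained cells free of GFP, with other MIP cells still labeled. Expect labeling in neuromeres 8–9 with the bursicon lines, which should miss those CCAP cells. Film CCAP-Gal80, no-Gal80 and parental groups alongside, remembering that this coverage gap may also affect timing.

Then use n ≈ 16s²/d² animals per group for 80% power at a two-sided 5% level. Here s is the pooled standard deviation from the validated pilot, and d is the smallest advance worth detecting.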